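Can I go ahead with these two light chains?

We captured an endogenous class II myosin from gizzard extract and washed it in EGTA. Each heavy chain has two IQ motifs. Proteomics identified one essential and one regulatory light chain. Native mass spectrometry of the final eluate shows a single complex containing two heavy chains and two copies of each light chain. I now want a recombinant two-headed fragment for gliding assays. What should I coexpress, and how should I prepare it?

Best answer: Yes, use the two chains you found. A pulldown gives an incomplete list when a weakly held partner, often calmodulin, leaves during washing and its IQ sites end up empty. Your intact complex has four light chains on four sites after washing. Every site is accounted for, so you have no reason to search for a lost partner with calcium pulldowns or calmodulin titrations.

The standard preparation will do.

1. Use the peptide identifications to select the exact essential and regulatory isoforms. Match the heavy-chain isoform to your tissue as well.

2. Design a heavy meromyosin fragment that retains the motor domain, both IQ motifs, and enough coiled coil to form a stable dimer. Place the purification tag at the tail end.

3. Coexpress all three proteins in insect cells, making sure that neither light chain is limiting.

4. Purify through the heavy-chain tag, then use size exclusion to remove aggregates and unbound chains. Your ordinary EGTA buffers are suitable.

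5. Check the product on a gel and by the native mass measurement you already use. It should have the same subunit counts as the tissue protein, with the mass adjusted for the shortened tail and tag.

6. Phosphorylate the regulatory chain with myosin light chain kinase, because smooth muscle myosin needs this for activity. That reaction includes ATP, calcium, and calmodulin, with the latter two serving to activate the kinase. Confirm phosphorylation on a suitable gel.

7. Attach the motor to the coverslip, block the surface, and record fluorescent actin in standard motility buffer with ATP at a fixed temperature. Report both speed and the fraction of filaments moving across independent preparations.

Describe the assignment as applying to gizzard, since other tissues can use different light chain isoforms.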